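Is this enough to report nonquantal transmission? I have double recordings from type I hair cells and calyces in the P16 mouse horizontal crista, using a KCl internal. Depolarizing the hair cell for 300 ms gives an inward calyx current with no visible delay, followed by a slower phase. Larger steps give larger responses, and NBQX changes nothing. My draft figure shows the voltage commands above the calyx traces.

People usually cite timing, grading and NBQX resistance, but a pipette that has lost its seal reproduces all three by driving K+ onto the calyx.

Add the raw presynaptic current from those very sweeps to your figure. It must show membrane capacitance, voltage-dependent activation and tails. Square, ohmic currents disqualify the sweep. Next, see whether the calyx jumps equally at both edges of the step, and whether its slow phase shares the time constant obtained by stepping the calyx +10 mV. Both point to artifact. If you never saved the presynaptic current, make no transmission claim.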